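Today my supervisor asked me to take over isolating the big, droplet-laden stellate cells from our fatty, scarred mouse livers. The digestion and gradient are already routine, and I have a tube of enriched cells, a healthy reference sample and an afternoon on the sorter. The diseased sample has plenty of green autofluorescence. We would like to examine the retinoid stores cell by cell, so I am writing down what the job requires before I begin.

The key move is to leave the highest side-scatter events out and keep the medium-scatter green cells. I would have guessed that more scatter meant more droplets and better cells. In practice, that end of the cloud mostly gives cells that are opaque in phase contrast and fluorescent all over. They may be dead or hurt by the sort, though that is only a hypothesis. Either way, they offer no droplets to examine, and a purity check on fluorescence would approve them.

To get there, I start with a 100 µm nozzle at around 25 psi. I clear away debris on log forward and side scatter and then drop doublets, using SYTO16 in a separate aliquot if I am unsure which events are cells.

For the sorting plot, I switch side scatter to linear, or the medium and high bands will be squashed together. If possible I take it off the 561 nm laser, away from any droplet emission driven by 488 nm light. Green stays logarithmic, excited at 488 nm and read at about 513/26. Its floor has to clear both my healthy reference and the dim group.

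Before committing the tube, I sort a small sample of each band. With phase contrast and green fluorescence, I call 100–200 cells per band intact, opaque or non-fluorescent. Only cells whose glow is confined to separate droplets count as intact, and their number over the total gives f. I cut off scatter where opaque cells gain the upper hand, trying lower if needed. This has not been established across diets or sorters, so my slides decide the position, and nobody else's channel numbers will do.

An f of about one half would be normal, with large swings between preparations. My minimum event count is N/(f × r), for N intact cells and measured recovery r, so I reserve two to three times N even before losses. Finally, I look at the collected cells again and measure the intact ones today, before culture leaves more of them opaque.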